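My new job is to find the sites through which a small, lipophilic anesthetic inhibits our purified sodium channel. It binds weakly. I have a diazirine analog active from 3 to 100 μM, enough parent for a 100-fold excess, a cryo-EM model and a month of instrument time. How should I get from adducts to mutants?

I need a selection rule, and any absolute requirement will lose the real cases that don't show the expected sign. I remember that cells given the repressor CRY1 can end up with less total CRY1, possibly through feedback, so selecting for more throws away functioning clones.

My tempting requirement is that the parent block labeling. Yet a true site can stay labeled at 100-fold excess, perhaps because the analog holds on better or there's room for both. Nobody knows how commonly, but I could miss part of the inhibition.

So I'll rank the adducts. I'll measure each peptide's labeled fraction at 3, 10, 30 and 100 μM, and run replicate competition at the low end. Protected sites that label early lead. Reproducible unprotected ones come second, marked unresolved, and advance with structural or functional support. Nonsaturating sites come last. I'll dock both compounds in the drug-stabilized conformation, allowing 5–11 Å from the adduct, then mutate the lining and record baseline currents and inhibition.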